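A crystallographer naturally assumes that product soaked into an enzyme crystal sits like product formed there. The poses can differ, however, and imposing the soaked one on a partly reacted crystal leaves spare electron density resembling a reaction intermediate.

Likewise, some methods for estimating dengue prevalence assume that blood counts within cases and non-cases are distributed identically at every hospital. Their estimates can run high, probably because other local differences get counted as disease. In both, a faulty premise resurfaces as a finding.

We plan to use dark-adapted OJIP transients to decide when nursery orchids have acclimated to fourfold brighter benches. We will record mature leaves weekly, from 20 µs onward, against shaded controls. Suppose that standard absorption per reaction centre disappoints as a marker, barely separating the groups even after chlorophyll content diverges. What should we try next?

This calculation also has a premise whose error passes into its output. Independent photosystems are imposed, like the soaked pose, and any excitation sharing emerges as reduced flux. Limited evidence suggests that shaded orchids share more, which could conceal their greater absorption. Unlike the dengue estimate, ours can be revisited without new samples.

1. Read each trace at 50, 100 and 300 µs, 2 ms (FJ) and maximum (Fm).
2. Calculate VJ = (FJ−F50)/(Fm−F50), W = (F100−F50)/(FJ−F50) and WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5).
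3. Obtain the curvature C = (WE−W)/[VJ×W×(1−WE)], and multiply that trace's fluxes per centre by 1 + C.
4. Test corrected and uncorrected values together, labelling any changed conclusion as dependent on the connectivity model.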